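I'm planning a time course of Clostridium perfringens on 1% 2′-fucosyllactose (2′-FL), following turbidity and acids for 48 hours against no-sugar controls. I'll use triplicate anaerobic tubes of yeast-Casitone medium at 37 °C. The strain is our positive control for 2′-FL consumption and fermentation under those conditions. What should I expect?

Relying on a single broth can mislead, since an ability may stay hidden there and be scored as absent. This species can gain nothing from 2′-FL in Reinforced Clostridial Medium despite being able to consume it. That unexplained effect is why a negative calls for a second medium and a residual-sugar measurement, especially when the strain has a secreted GH95 fucosidase.

The mistake requires a medium in which use fails to show, though, and your strain already ferments the sugar in this very one. Expect more organic acid than in the controls, probably with extra growth, perhaps after a lag. One medium is enough, so run the time course as planned and name the medium in your report.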